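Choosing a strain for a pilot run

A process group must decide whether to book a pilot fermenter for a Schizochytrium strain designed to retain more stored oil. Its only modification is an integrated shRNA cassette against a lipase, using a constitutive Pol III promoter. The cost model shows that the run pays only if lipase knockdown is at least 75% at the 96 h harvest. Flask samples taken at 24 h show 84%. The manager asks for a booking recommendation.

Comparing 84% directly with the threshold would approve the run, but wrongly assumes that a constitutive promoter guarantees constant silencing. Repression wanes in this host, which may reflect its lack of RNA-dependent RNA polymerase. The roughly 20% regained late by adding that enzyme provides a tentative correction: 84 − 20 = 64%, or 84/1.2 = 70% on a relative reading. Both miss the threshold. Because the correction is uncertain, also consider losses of 5–35 points, giving 49–79%. That range straddles break-even, so postpone booking until lipase mRNA has been measured at 96 h.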